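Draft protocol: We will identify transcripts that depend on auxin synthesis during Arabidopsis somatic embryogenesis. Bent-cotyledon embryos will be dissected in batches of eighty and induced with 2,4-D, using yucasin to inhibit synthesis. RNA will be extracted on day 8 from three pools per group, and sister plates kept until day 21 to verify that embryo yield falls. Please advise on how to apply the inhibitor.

Comments: The design assigns every difference after a week of treatment to one pathway. Long exposures can also break down the cells being sampled, and whatever those cells stop doing is then blamed on the target. In fruit flies, a genetically expressed blocker of nerve transmission also injures the axons of smell neurons, especially in young adults, so structural changes can be wrongly put down to lost signalling.

Here, RNA from dying explants would give a long, false list of auxin-dependent genes. Worse, empty sister plates would seem to confirm excellent inhibition.

The particular hazard is starting at dissection, when yucasin can kill all the embryos. Evidence for this is limited and there is no explanation yet, but a short delay permits survival. Please add these steps.

1. Hold all new explants for one day on B5 with 2% sucrose and 4.5 µM 2,4-D alone.
2. Move both groups, to yucasin or matched 0.1% DMSO in that medium.
3. Pilot 50, 100 and 150 µM, choosing a dose that lowers yield while explants keep growing.
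4. Confirm survival before extracting RNA or accepting an empty sister plate as evidence.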